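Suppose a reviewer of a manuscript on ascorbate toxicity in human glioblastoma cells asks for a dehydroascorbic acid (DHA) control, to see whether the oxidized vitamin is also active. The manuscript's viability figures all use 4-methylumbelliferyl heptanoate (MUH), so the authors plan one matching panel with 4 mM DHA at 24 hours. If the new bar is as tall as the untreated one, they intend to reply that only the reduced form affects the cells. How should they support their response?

The reply depends on what sets the height of that bar. Esterases turn MUH into a fluorescent product, so the signal is some function f of cell number times activity per cell:

signal = f(cells × activity per cell).

When ascorbate removes nearly every cell, the product approaches zero and the signal collapses. A partial loss gives a proportional drop only if f is linear and activity per cell holds steady. It follows that success with ascorbate cannot vouch for the DHA panel. Under the planned conditions, MUH in fact scarcely shifts, whereas attached protein measured with sulforhodamine B (SRB) is lower by up to about half.

The authors therefore need that protein measurement from the same wells. They should read MUH, wash at once with cold phosphate-buffered saline twice, fix in 10% trichloroacetic acid at 4 °C for half an hour, and stain with SRB. The panel should show 100 × treated/untreated for each assay. If only SRB drops beyond the replicate spread, they should tell the reviewer that DHA has a moderate effect, far weaker than that of ascorbate.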